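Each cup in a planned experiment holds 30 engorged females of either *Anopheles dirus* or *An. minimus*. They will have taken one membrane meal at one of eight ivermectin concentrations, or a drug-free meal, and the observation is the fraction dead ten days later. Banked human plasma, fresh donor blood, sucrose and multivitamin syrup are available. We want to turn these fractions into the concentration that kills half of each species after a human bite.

The usual approach is to feed convenient plasma, keep adults robust with continuous vitamins, and let controls account for both choices. Its flaw is that controls measure only deaths that occur without the drug.

Suppose a fraction b dies anyway. Of the remaining 1 − b, ivermectin at concentration C kills a share described by a curve with slope h. Adding these gives:

mortality = b + (1 − b) × C^h / (LC50^h + C^h).

At C = 0, the LC50 drops out. Anything that alters only drug sensitivity is therefore invisible in controls and must be handled by design.

1. The meal alters the LC50, so use fresh whole blood. Plasma weakens killing in *An. dirus* and strengthens it in *An. minimus* at equal C. The mechanism is unknown, so even the sign cannot be derived for another species. If banked plasma is essential, restore fresh, compatible red cells to a hematocrit of 0.45, making C = plasma concentration × 0.55. Test that mixture against fresh blood at matched, partly lethal concentrations in each species.
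2. Diet can alter both b and the LC50, so limit supplementation. Sustained vitamins can add roughly two thirds to the *An. dirus* LC50, whereas early vitamins add much less and seem to lower b. Supply 5% syrup with 5% sucrose during the first 48 adult hours and 10% sucrose thereafter, renewing cotton daily.
3. Drug loss makes C wrong, so dilute the DMSO stock with AB-positive plasma in amber glass, then mix one part with 99 parts blood.
4. The curve needs comparable observations across its range, so pilot the concentrations, feed females aged 5–7 days after 16–20 hours on water, and score engorged ones for ten days on 10% sucrose.
5. Estimate b, h and the LC50 separately for each species. Because the reduction in b is uncertain and may depend on colony and syrup, initially compare b and the LC50 with those of unsupplemented females from the same cohort.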